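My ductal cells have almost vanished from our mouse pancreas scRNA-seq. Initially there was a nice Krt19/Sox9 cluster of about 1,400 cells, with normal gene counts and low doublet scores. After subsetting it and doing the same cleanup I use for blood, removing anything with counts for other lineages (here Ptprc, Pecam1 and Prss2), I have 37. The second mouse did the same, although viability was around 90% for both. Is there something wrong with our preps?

Your preps are probably fine, and the Prss2 filter is almost certainly removing the cells. Acinar cells contain enormous amounts of digestive enzyme RNA and break easily, so a little ends up in nearly every droplet, even at 90% viability. A rule requiring zero counts then discards almost everything.

To confirm this, count how many cells each of the three genes removes, and look for Prss2 in the empty droplets of the raw matrix. Low counts there and in immune and endothelial cells indicate ambient RNA.

Go back to the 1,400 cells and drop the zero-count rule for all three genes. Subcluster them and remove only groups with a strong, coordinated programme from another lineage, especially if their doublet scores or total counts are raised. For acinar doublets, that means Prss2, Cpa1, Ctrb1 and Cela1 together, well above background. Look carefully before discarding these in injury or Kras models, where they could represent acinar-to-ductal metaplasia.

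If the background affects clustering or differential expression, run SoupX or CellBender on each mouse separately, starting from the raw output. DecontX is an option if you only have filtered matrices. Some Prss2 will survive correction, so don't reapply the old filter, and be wary of acinar genes appearing as differences between samples.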